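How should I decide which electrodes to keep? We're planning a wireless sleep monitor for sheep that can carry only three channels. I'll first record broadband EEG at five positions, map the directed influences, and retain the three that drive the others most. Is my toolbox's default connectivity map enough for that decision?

If the default is partial directed coherence, nonlinear coupling could spoil your ranking. Two quadratic connections from one driver make it report many phantom links in a simulated five-channel network, even against phase-shuffled surrogates.

Compare it with partial mutual information on mixed embedding (PMIME), which largely recovers that network. Use nearest neighbours, allow 5 lags or enough to cover your delays, and keep nonzero scores. Different labs get different outcomes, so test both on simulations mimicking your recordings, with and without squared inputs. If PMIME holds up and coupling isn't band-limited, choose electrodes from its map.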